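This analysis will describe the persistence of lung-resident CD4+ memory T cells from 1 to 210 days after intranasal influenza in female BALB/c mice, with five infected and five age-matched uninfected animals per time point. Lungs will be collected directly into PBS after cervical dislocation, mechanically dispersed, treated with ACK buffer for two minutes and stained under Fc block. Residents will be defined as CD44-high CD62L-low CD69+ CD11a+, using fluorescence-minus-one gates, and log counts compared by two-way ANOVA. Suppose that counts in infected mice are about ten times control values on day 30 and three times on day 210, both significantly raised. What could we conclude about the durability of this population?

Your unperfused lungs will contain blood, so I first considered whether intravascular cells could be counted as residents. To explain a threefold excess, though, they would have to pass your CD69 gate and remain far more numerous in infected mice seven months later. Circulating memory CD4+ cells are mostly CD69-negative, acute activation should have long subsided, and your age-matched controls carry a similar blood background. Some contamination is likely, but a shared background would tend to shrink the fold difference.

The controls matter more when judging the rate of decline. Memory-phenotype cells can accumulate with age, and a roughly threefold rise in control counts would turn tenfold into threefold without any loss in infected mice. Contraction after influenza is the likelier main explanation, and your absolute counts will distinguish the two.

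You could conclude that infection leaves an enlarged lung CD4+ population with a resident memory phenotype for at least 210 days, probably waning after day 30. Support the waning with the infected animals' counts and the infection-by-time contrast between those days. This describes the durability of the population, without establishing that its cells are all influenza-specific or individually long-lived.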